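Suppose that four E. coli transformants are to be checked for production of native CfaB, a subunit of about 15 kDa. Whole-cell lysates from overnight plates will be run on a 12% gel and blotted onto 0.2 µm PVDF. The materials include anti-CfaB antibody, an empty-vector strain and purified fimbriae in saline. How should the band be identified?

Small proteins can pass through a membrane during transfer, but the fine pore size chosen here guards against that. Less obvious is that the known and the unknown arrive in different surroundings. Identical molecules can be relied on to behave identically only under the same conditions, and the contents of a sample are among those conditions.

In this case the standard is surrounded by saline, and the test protein by the remains of whole cells. Some unidentified component of lysate retards CfaB, so authentic subunit runs above its purified counterpart. All four transformants could be making the correct protein and still fail a test of alignment.

The proper reference is purified protein mixed into lysate, and it belongs on the first gel. Grow the empty-vector strain on the same medium, and adjust all lysates to equal cell equivalents. Divide the empty-vector lysate in two. To one half add fimbriae, aiming at the intensity expected of the transformants, and only then add sample buffer. Run pure fimbriae, the spiked half, the four transformants and the unspiked half in adjacent lanes. Accept a band that matches the spiked half, within a tolerance set by repeat runs, and has no counterpart in the unspiked half.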